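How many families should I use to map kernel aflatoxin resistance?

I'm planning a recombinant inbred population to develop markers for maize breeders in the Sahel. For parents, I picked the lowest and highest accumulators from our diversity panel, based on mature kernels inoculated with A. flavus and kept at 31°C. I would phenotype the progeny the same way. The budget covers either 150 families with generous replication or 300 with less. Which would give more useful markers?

More families generally help mapping, but first find out whether your parents still differ at 35°C. Sahelian grain can get that hot, and the fungus can still contaminate it heavily. A line that resists at 31°C may then be indistinguishable from a susceptible one. Either population size could give you convincing markers for resistance that fails where it is needed.

Before crossing, do the following.

1. Retest both parents, several other low accumulators and your standard checks at 31°C and 35°C side by side. Let regional field and storage records refine the upper value.
2. Match all other conditions. A suitable assay uses a target-region isolate on 10 g of unbroken, viable kernels at 25% moisture, for five days in flasks with gas-permeable closures. Replicate at least three times in each of two runs, and record sporulation too, since it can rank lines differently.
3. Require clear separation of the checks at 31°C. Similar values in the hot treatment are no reason to throw it out.
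4. Run killed kernels under both conditions. Low toxin there warns of fungal suppression, while a heat-driven rise seen only in living seed implicates host resistance. Autoclaving may affect wax and cuticle as well as the embryo, so it won't identify the tissue responsible.
5. Test entry, temperature and interaction effects on the log scale, comparing entries at each temperature. Your resistant parent should have the lowest worst-temperature toxin mean. If nothing stays clean, widen the panel.
6. Try the finalists separately with a shallow incision over the embryo to see whether their advantage survives injury.

Then budget for phenotyping the progeny at both temperatures, even if that means fewer families. The heat effect rests on limited genotypes under constant incubation, so your original parent may well pass. Any markers will also need field validation before breeders rely on them for preharvest resistance.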